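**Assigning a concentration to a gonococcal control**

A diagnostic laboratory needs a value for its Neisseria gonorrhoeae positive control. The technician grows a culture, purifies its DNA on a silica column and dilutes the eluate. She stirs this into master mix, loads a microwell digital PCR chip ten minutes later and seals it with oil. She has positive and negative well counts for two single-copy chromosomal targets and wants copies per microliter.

A hasty verdict would wrongly discard this run because the sample was premixed. That concern applies when counting intact gonococci, which PCR reagents can burst before partitioning. Such cells should enter the wells ahead of the mix. Here the sample is column-purified DNA, so no cells remain to be protected, and ordinary premixing is correct.

For each target, calculate mean copies per well as −ln(q), where q is the fraction of negative wells. Divide by the well volume in microliters and multiply by the total dilution, including dilution into the reaction.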